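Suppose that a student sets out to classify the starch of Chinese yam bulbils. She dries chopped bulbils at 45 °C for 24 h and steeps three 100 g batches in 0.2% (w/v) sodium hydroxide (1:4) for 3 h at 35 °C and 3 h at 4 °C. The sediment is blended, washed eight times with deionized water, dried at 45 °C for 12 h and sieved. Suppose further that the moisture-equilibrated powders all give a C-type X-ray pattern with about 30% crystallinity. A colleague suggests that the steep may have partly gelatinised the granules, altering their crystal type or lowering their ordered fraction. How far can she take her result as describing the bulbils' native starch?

The obvious reading is that the bulbils contain C-type starch, a combination of A-type and B-type crystalline packing, with about 30% crystallinity. Both findings are reasonable for a native yam starch, and the three batches agree.

Agreement alone would not exclude damage, since every batch had the same steep. Sodium hydroxide can gelatinise starch without heating, by ionising hydroxyl groups so that the chains repel one another, the granules swell and the double helices come apart. For that to matter here, the alkali would have to be strong enough, or the steep warm enough, to begin melting the crystallites.

Neither condition is approached. A 0.2% solution is 0.05 M, whereas gelatinisation near room temperature generally needs roughly a few tenths molar. The supply is also limited to 0.8 g per 100 g of dried tissue, and proteins and acids in that tissue will consume some of it. The warmer stage, at 35 °C, lies roughly 35 to 45 degrees below the temperatures at which yam starches gelatinise in water, a gap that such dilute alkali will not close. At this strength, the steep mainly loosens protein and mucilage, which is why it is used to isolate starch. Eight washes then remove the alkali before the final drying, and 45 °C is also well below gelatinisation.

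The result fits this assessment. Substantial gelatinisation would weaken the peaks and enlarge the amorphous background, whereas 30% sits comfortably within the rough range of 15 to 45% for native starches. Slight leaching of amylose from granule surfaces would not change the crystal class or materially move that figure.

The obvious reading therefore holds. She can report the bulbils' native starch as C-type, with a relative crystallinity of about 30%, giving her isolation, moisture conditioning and calculation methods as usual.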